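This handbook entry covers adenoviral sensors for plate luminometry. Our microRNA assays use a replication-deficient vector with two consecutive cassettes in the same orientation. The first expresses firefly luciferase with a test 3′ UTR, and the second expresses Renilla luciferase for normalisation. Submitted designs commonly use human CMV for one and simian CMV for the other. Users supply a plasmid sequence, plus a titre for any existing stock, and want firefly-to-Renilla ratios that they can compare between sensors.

Build each sensor with one CMV promoter and one unrelated promoter, normally human EF1α. Simian CMV is an unsafe partner for human CMV: at roughly 61% identity they can still recombine, and three passages can leave hardly any firefly gene. Renilla remains, so the loss would resemble strong microRNA repression.

1. Correct the promoter pair before virus rescue, and assign each cassette a different polyadenylation signal. Accept a dimmer signal if necessary, because comparisons depend on every stock retaining both genes.

2. Where CMV is essential for both reporters, consider separate vectors mixed at a titrated ratio. This removes the tandem repeat, but suits only assays in which not every cell needs both reporters.

3. Prepare a map of the deleted form, with Renilla behind a single hybrid promoter. Use it to select distinguishing digests, one of which must release firefly as a separate fragment, so that its loss is visible.

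4. Digest DNA from purified virus at the working passage, with parental plasmid in the next lane. Record new bands and any fading of firefly against the backbone fragments. Viral DNA is required because the change arises during virus growth. A correct plasmid, a normal titre and bright Renilla are all compatible with deletion.

5. Quantify firefly and backbone copies by digital PCR, and report (firefly/backbone in virus) divided by (firefly/backbone in plasmid). The plasmid supplies the ratio for complete retention. The result is a ceiling on the intact fraction, because PCR sees only its short target.

6. Rebuild any sensor with substantial deletion. Hold untested stocks with two related CMV promoters, since complete genomes may be rare in them.

These rules rest on very few constructs, and losses may differ between inserts, so check EF1α sensors too. The evidence does not cover inverted cassettes, separate insertion sites, or 2A and IRES designs. Sensors used only as transfected plasmids need not be redesigned.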